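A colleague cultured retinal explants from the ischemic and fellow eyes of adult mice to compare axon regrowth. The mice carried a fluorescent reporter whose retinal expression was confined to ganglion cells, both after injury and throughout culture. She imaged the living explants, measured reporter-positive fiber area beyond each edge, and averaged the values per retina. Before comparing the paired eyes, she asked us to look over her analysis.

Outgrowth area includes every structure that carries the measured label. With βIII-tubulin staining, that can include Müller cells and astrocytes, which leave explants more readily after ischemia. Such images call for GFAP co-staining and counts of GFAP-negative axons at a fixed distance. Her signal, though, comes from a reporter restricted to ganglion cells under these conditions, so migrating glia add nothing to it. Her area measurement is appropriate. She should run the paired comparison as planned and report it as ganglion cell outgrowth in culture.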